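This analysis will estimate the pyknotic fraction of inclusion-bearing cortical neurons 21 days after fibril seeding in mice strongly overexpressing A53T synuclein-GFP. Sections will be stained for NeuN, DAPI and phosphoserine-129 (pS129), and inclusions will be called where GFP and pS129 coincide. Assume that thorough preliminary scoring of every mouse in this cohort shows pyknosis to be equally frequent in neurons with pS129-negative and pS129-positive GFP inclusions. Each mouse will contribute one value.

The double-positive definition can underestimate death when inclusions lacking pS129 are concentrated in pyknotic cells, which is a possibility in this kind of mouse. The requirement lowers the pyknotic fraction by q(a − b). Here q is the proportion of inclusion-bearing neurons without pS129, a is their pyknosis rate, and b is the rate among positive neurons.

Under the stated assumption, a equals b, so the difference is zero for any q. Excluding the negative objects removes pyknotic and normal cells in proportion, and their identity has no bearing on the fraction. The analysis is also confined to neurons at one time point, so long-lived non-neuronal hosts will not dilute it.

For each mouse, a blinded scorer will count NeuN-positive cells with double-positive inclusions and record the proportion with pyknotic nuclei. We will summarise these values with the mouse as the experimental unit, and describe them as pyknosis at fixation, since cleared cells cannot be counted. We will retain the pS129 requirement and score the cohort as planned.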